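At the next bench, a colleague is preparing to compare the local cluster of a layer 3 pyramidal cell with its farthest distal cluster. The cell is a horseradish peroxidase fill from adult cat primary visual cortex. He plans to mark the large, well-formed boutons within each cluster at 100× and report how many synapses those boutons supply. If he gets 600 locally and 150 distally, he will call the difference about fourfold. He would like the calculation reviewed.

Count each marked bouton as about one synapse, as he proposes. In these cells, that conversion overcounts on the straight segments leading to distal clusters, where roughly half the swellings, very small ones included, hold mitochondria but no vesicles. His tally consists of large boutons inside clusters, so neither linking segments nor tiny swellings enter it, and almost all cluster boutons form synapses. The calculation is sound. With counts of 600 and 150, he should report about four times as many synapses from the large local boutons.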